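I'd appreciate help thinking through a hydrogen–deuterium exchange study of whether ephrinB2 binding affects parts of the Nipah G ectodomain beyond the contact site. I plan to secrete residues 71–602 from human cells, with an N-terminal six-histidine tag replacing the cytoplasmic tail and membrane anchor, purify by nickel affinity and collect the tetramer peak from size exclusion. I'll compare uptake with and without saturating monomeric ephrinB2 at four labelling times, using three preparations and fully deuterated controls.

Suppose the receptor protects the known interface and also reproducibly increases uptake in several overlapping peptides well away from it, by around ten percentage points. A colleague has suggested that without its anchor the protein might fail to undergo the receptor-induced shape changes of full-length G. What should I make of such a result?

If this experiment were to mislead despite good controls, the missing anchor is one place to look, since nothing here compares the construct with full-length G. However, a fragment unable to respond would give a false negative, whereas the supposed result is a response. Residues 71–602 retain the stalk and heads, and tetramer selection supports proper assembly. Losing the anchor could alter the size of the change, but is unlikely to create a receptor-dependent one from nothing.

A false positive could instead arise during peptide analysis, because deuterated controls measure back-exchange but may miss ephrinB2 peptides overlapping the G spectra only in bound samples. Such interference would have to shift several overlapping peptides, with different masses and retention times, in the same direction. That is improbable, and the isotope envelopes can be inspected. A general difference in labelling conditions would likewise affect peptides throughout the protein, and ten percentage points is well above typical measurement scatter.

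The result would therefore be good evidence that ephrinB2 allosterically increases flexibility or exposure at a distant region of the ectodomain, and that this response does not require the anchor. It would not establish a particular new structure, or that membrane-bound G responds identically.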